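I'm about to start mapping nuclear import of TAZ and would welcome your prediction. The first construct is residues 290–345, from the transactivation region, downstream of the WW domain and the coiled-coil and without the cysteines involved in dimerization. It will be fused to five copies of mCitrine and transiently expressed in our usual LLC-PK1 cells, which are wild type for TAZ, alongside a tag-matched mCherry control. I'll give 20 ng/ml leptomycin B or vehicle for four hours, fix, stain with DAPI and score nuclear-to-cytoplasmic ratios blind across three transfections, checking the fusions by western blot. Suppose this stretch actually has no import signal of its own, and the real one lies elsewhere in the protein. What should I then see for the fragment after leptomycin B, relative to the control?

Let's follow one fusion molecule from the ribosome. It folds in the cytoplasm as roughly 140 kDa of protein, nearly all mCitrine. It bumps into nuclear pores repeatedly, but with no import signal it recruits no carrier, and it is too large to slip through at a useful rate.

While it waits, it may meet the cell's own TAZ, which does shuttle and will accumulate in the nucleus under leptomycin B. Could our molecule hitch a ride? It would need to bind firmly enough to survive the crossing, and we have left out the WW domain, the coiled-coil and the dimerizing cysteines, which are the obvious means of doing so. Endogenous TAZ is also probably scarce relative to a transfected reporter, and once trapped in the nucleus it cannot return for more passengers. Shifting the ratio appreciably would take an efficient, unrecognised interaction, and we have no reason to expect one.

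If the cell divides, our molecule gets another opportunity while the envelope is down. Large soluble proteins are mostly excluded as the nucleus reforms, however, and the tag-matched control has the same opportunity. Cleavage could release a piece small enough to diffuse in, but a substantial amount would show on the blot.

Now we add leptomycin B. The drug closes the CRM1 exit without opening an entrance, so our molecule spends those four hours in the cytoplasm as before, and fixation catches it there.

We should therefore see the fragment remain mainly cytoplasmic, with a nuclear-to-cytoplasmic ratio well below one, about the same as the mCherry control and little changed from vehicle. Nuclear accumulation of endogenous TAZ or RanBP1 would confirm that the drug worked. A clear, reproducible rise of the intact fragment above the control would be evidence against the supposition and would point to import activity within 290–345.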